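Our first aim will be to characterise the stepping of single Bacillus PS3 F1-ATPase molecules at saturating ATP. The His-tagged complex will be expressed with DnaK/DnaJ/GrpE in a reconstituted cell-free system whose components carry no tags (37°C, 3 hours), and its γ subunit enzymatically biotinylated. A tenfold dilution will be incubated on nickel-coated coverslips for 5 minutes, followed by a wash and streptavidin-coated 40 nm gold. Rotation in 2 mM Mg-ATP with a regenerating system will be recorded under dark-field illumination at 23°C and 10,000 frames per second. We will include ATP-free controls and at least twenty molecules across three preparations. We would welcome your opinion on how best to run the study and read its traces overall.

F1-ATPase turns γ through 120° per ATP, and a 40 nm bead adds little enough drag to expose the intervening pauses. At 2 mM ATP, binding takes only tens of microseconds, so the visible pauses are catalytic dwells, roughly 2 ms each at 23°C.

The design is sound. Untagged expression components should wash away, and 10,000 frames per second gives roughly twenty frames per dwell. Expect anticlockwise rotation, viewed from the membrane side, at roughly 100–150 revolutions per second, with three dwell positions and no resolved 80°/40° substeps. Select beads with threefold symmetry, fit dwell histograms per molecule with two sequential rates, and analyse seconds-long MgADP-inhibited pauses separately.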